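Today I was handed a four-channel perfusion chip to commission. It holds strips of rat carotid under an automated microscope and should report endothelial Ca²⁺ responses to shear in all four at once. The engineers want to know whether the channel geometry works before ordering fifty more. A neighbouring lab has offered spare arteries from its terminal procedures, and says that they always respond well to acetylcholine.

I need tissue that can respond to flow, or I might reject a perfectly good chip. Our neighbours' assurance does not establish that. Arteries from rats killed with Pentoject can retain their acetylcholine response while losing practically all flow signalling, and rinsing does not restore it. Euthatal, also pentobarbital, seems harmless in this respect, so I must read the actual label.

For commissioning, I will use rats killed with rising CO₂ under our approved procedure, with death confirmed by femoral bleeding. Strips will sit in fresh saline with 5 mM glucose and 2 mM pyruvate. Each channel will get 2–2.5 dyn/cm² without agonist, which should activate almost every cell, and then a separate test with 100 nM acetylcholine.

If the donated rats receive pentobarbital, I will log the product details and run tissue from a few beside CO₂ tissue, swapping channels between runs. That also checks locally a finding with only one laboratory behind it. Flow failure that follows the donated tissue implicates the drug, while failure that stays with one channel implicates the chip.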